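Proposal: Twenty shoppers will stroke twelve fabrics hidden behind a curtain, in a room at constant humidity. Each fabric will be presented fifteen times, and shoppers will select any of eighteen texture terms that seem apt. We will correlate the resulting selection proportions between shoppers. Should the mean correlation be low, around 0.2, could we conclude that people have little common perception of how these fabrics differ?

Review: The inference runs from a mismatch in naming to a mismatch in perceiving, although respondents choose the names for themselves. Wherever several labels can express one contrast, people may divide a set of objects identically while sharing few labels. A score that requires matching labels then comes out too low.

A shopper who separates the fabrics into "silky" and "scratchy" may be drawing exactly the line that another draws with "smooth" and "coarse". The proposed analysis would call them dissimilar, and a shared perception could be reported as absent. Correcting for each term's baseline popularity would leave the contrast under different terms. Support for this concern comes from a small amount of work on nerve stimulation, so its size for fabrics is unknown, but 0.2 alone would establish only that word use differs.

To settle it, please derive fabric-to-fabric distances from each shopper's own selections and correlate these between shoppers. Reduce each person's table by principal component analysis, centering without standardizing and retaining 95% of the variance. Calculate the 66 unique Euclidean distances, then Pearson's r for each pair of shoppers. A high mean would indicate that they find the same fabrics relatively alike. Also correlate each shopper's distances between random halves of their trials, estimating reliability as 2r/(1+r). Claim disagreement only if the distances are reliable within shoppers and still correlate poorly between them.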